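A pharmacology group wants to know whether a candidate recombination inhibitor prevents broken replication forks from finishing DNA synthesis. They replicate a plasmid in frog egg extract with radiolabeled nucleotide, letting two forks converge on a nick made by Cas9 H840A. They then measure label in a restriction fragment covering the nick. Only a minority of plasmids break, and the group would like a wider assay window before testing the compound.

Most people would add more Cas9 targets, and the arithmetic seems to agree. If a fraction f of plasmids collapse, each spoils one of two daughters. The spanning fragment, normalized to a distant fragment and a no-collapse reaction, is therefore

S = 1 − f/2 + rf/2,

where r is the fraction repaired and replication efficiency is equal. An inhibitor can remove only rf/2.

However, adding targets can reduce r. Five in tandem can leave no detectable completion, possibly because Cas9 stays bound. The window then closes before any drug is added.

To keep both terms large, alternate six tet operators with five same-strand Nb.BsmI sites, repeating every 23 bp. Nick, gel-purify away the enzyme, and prebind Tet repressor for an hour. Include repressor in the extract too, where it inhibits resealing while letting forks pass. Omit it for the no-collapse reaction.

If Cas9 is essential, keep one target and plan about six replicates. Early linear and circular monomers occur in the ratio f:(2 − f), giving f = 2L/(L + C). Confirm that vehicle-treated reactions exceed 1 − f/2 before interpreting the compound.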